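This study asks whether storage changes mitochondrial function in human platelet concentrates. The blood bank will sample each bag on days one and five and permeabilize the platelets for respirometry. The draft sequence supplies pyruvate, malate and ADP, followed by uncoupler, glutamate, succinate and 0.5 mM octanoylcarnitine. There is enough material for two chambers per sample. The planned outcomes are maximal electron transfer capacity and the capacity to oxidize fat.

We will take electron transfer capacity from a chamber containing no octanoylcarnitine, subtracting antimycin-resistant flux from the optimally uncoupled plateau. Adding this fuel after uncoupling can depress platelet respiration, so the draft sequence could understate capacity. Evidence for the effect is sparse, and we cannot assume that it cancels between storage days.

The second chamber will stay coupled and receive ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c, in that order. Fat oxidation will equal the final flux minus the low-malate flux. Both outcomes will be compared within bags.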